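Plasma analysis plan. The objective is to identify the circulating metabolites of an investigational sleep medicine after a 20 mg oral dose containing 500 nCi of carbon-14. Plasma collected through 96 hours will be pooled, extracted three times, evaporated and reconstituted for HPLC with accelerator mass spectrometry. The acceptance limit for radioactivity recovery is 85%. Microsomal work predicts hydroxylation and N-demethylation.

Untouched aliquots spanning the profiled times will be frozen before pooling. Before the metabolite list is finalized, they will undergo one cold protein precipitation, without evaporation, and prompt high-resolution LC-MS alongside the full extract. This is required because lengthy preparation could convert the hydroxylated metabolite into the expected N-desmethyl product while recovery still passes. Parent plus 15.995 Da will be sought and confirmed by retention and fragmentation. If found only in fresh aliquots, it will be reported as circulating but unquantified, with the N-desmethyl value flagged as possibly including it.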